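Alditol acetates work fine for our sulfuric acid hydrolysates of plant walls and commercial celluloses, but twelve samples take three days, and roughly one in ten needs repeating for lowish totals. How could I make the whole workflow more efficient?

The biggest saving is usually to eliminate the evaporation steps, if you still have them, by using the Blakeney method. Acetylation catalysed by 1-methylimidazole tolerates water and borate, so everything happens in one tube.

Neutralise the hydrolysate and bring it to about 1 M ammonia. Reduce 0.1 mL with 1 mL of 2% sodium borohydride in DMSO for 90 minutes at 40 °C, then quench with 0.1 mL of glacial acetic acid. Add 0.2 mL of 1-methylimidazole and 2 mL of acetic anhydride, carefully and in the hood, as it gets hot. After ten minutes, add 5 mL of water, cool, and extract into 1 mL of dichloromethane. Compare a few old hydrolysates by both methods before switching.

Next, run batches of 24, including a control cellulose and recovery standards. Weigh samples ahead, hydrolyse in the morning, derivatise in the afternoon with repeating dispensers, and let an autosampler work overnight. That should give results within two days.

The sporadic low totals most likely come from incomplete dissolution in the 72% acid. Mill finely, stir with a glass rod every ten minutes at 30 °C, and check for lumps before diluting, allowing a second hour where needed. Low glucose with normal xylose points to this. If all sugars fall together, suspect weighing, moisture or transfer losses. Weigh at least 10 mg of dried material where possible, and add inositol at the dilution step so that it corrects for later volume losses.

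See whether the repeats cluster in coarse, agglomerated microcrystalline celluloses, some of which need well over an hour, probably because acid penetrates them slowly. For those, try ball milling and a four-hour swell at room temperature, started first thing. Check once against your usual swell that glucose rises and xylose holds, and keep the plant walls on their usual timing.

Keep the spare hydrolysate frozen. Derivatising it again takes only a few hours and locates the fault, since a total that stays low implicates the weighing or hydrolysis.

If you can get access to HPAEC-PAD, it removes derivatisation altogether and is the better choice for a steady sample load. For celluloses where you need only glucan, an enzymatic glucose assay on the neutralised hydrolysate takes under an hour.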